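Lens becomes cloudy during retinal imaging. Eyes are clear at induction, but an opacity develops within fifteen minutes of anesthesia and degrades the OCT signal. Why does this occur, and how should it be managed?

Assuming these are mice or rats, this is almost certainly the reversible lens opacity that comes with anesthesia. Blinking stops and the eyes stay open, so the tear film evaporates, altering the osmolarity of the aqueous and clouding the front of the lens. Cooling contributes, and ketamine with xylazine makes it worse. Prevention works much better than rescue, so I'd tackle it in this order:

- Keep the cornea covered from the moment the animal is down. Apply hypromellose or a clear carbomer gel to both eyes, ideally with a rodent contact lens for imaging. Without a lens, add artificial tears every minute or two and wick off the excess before scanning. Save petrolatum ointment for recovery, as it blurs the image.
- Hold body temperature near 37 °C from induction onward, including on the stage. Warm the drops and keep drafts and nose cone leaks away from the eyes.
- Shorten the time under. Dilate with 0.5 to 1% tropicamide about ten minutes before induction, have the instrument ready, and take the essential scans first.
- If it persists with ketamine and xylazine, switch to isoflurane at about 1.5 to 2% for maintenance, if your protocol allows. You may get more eye drift, and the eyes still need lubrication.

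When the signal drops, rewet the eye and focus on the anterior segment. Immediate improvement means the problem was the tear film, while haze behind the pupil confirms the lens. A rough or hazy surface that persists suggests corneal exposure damage.

Once the lens has clouded, cover it with gel and keep the animal warm, but don't prolong anesthesia waiting for it. It usually clears within an hour or two of waking, and you can reimage in a few days. Exclude affected scans, and have any opacity still present the next day examined.

The second eye is the one most often lost, because it dries while you image the first, so keep it under a generous blob of gel until its turn.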